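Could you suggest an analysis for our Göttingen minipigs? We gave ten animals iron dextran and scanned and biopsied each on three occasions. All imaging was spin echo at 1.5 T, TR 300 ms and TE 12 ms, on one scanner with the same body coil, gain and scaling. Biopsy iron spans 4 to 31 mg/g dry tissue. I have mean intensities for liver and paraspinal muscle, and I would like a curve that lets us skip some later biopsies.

Start with the mean liver intensity, S, by itself. Fit ln(biopsy iron) = a + b × S, with pig as a random effect, and predict iron as exp(a + b × S).

Dividing by muscle is customary because it cancels scanner scaling, but yours is already constant. At your short TR and iron range, muscle variability can add more scatter than division removes.

The supporting evidence is limited, so test both versions by leaving out whole pigs, and adopt the ratio only if it predicts better. Changing scanner, coil, gain or scaling invalidates the liver-only curve.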